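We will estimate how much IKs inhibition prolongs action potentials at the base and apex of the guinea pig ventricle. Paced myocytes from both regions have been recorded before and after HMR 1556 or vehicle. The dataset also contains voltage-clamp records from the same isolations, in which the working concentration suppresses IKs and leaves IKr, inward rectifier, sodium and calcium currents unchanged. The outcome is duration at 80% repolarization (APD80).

Drug-induced prolongation can be misassigned when a blocker's potency is assumed to carry over from another species. JNJ303, for example, lengthens zebrafish action potentials despite hardly inhibiting the zebrafish IKs channel. Here, block and selectivity have been measured in the same preparation at the concentration used. We will therefore interpret vehicle-corrected prolongation as the effect of IKs inhibition, without further attribution experiments.

For each cell, we will average APD80 over ten consecutive beats at baseline and ten at the end of exposure. The response will be the later value minus the earlier one, in milliseconds. Cells with an unstable baseline or failed pacing will be excluded by an analyst unaware of treatment.

A mixed model will include treatment, region and their interaction, with animal as a random effect because cells from one heart are not independent. The interaction will estimate whether IKs inhibition prolongs APD80 more in one region. We will report that estimate and both regional effects with 95% confidence intervals, giving percentage changes as a secondary summary.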